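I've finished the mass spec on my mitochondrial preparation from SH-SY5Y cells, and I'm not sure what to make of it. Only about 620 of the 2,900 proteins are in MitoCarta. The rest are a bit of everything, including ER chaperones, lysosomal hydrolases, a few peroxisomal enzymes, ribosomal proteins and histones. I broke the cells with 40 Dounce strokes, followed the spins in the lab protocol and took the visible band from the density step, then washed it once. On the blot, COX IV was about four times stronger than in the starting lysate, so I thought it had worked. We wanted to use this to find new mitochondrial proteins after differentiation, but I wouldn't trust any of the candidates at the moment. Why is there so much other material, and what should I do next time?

Your prep probably worked about as well as a single density step does. Mass spec detects even minor contaminants, so 620 of 2,900 is unsurprising, and COX IV shows enrichment without measuring purity. Sum the intensity from MitoCarta proteins first, as their share may be well above 21%.

Most of the rest is likely co-purification, because lysosomes and peroxisomes overlap with mitochondria, and ER is tethered to them, bringing ribosomes along. Histones suggest broken or carried-over nuclei, and one wash leaves some cytosol.

Next time, check breakage with trypan blue every ten strokes and stop at about 80%. Do the 800 g spin twice, collect the band narrowly, and wash two or three times at 10,000 g. Blot for calnexin, LAMP1, catalase and histone H3 alongside COX IV to see which contaminant dominates.

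The bigger gain is to measure co-enrichment. Run the lysate, crude pellet and purified band by DIA or TMT, with at least three replicates each of undifferentiated and differentiated cells. Keep candidates that enrich like MitoCarta proteins and unlike the contaminant markers, judging each state separately because differentiation can change purity. If you saved lysate, you can start now.

If ER still tracks too closely, profile 8 to 10 fractions across a continuous gradient, or use MITO-Tag immunocapture with a control line. Confirm your best candidates by imaging and protease protection.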